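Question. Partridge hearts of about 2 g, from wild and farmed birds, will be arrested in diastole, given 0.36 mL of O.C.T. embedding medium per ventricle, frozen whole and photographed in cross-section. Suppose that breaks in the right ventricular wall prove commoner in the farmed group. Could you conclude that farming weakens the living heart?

Model answer. The method freezes a watery filling inside a thin-walled container. Water expands on freezing, while a frozen wall can hardly stretch, so a load held easily when warm may burst it.

That is probably why small junglefowl and tinamou hearts can rupture when frozen with one stroke volume of medium, the amount planned here. The same should be suspected in partridges. The breaks could arise during preparation, and a group difference might reflect chamber size, so weakness in life would not follow.

Predict stroke volume in mL as 0.175 × M^1.05, with heart mass M in grams. Freeze and section spare partridge hearts at half that fill, looking for splits and escaped medium, and lower the fraction if they tear. If walls stay whole and cavities distinct, give both groups half a stroke volume, about 0.18 mL per ventricle.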